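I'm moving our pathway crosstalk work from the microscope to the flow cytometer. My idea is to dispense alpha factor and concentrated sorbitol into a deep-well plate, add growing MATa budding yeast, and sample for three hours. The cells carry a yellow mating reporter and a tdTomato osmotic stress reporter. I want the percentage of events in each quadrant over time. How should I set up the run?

I'll use 0.75 M KCl with 10 µM alpha factor, added together, and establish viability before drawing quadrants. With that much pheromone, 1 M sorbitol kills roughly a third of cells in two hours, and the KCl recipe cuts death about fivefold. The recipes differ in both chemistry and osmotic strength, so I can't credit either feature and will copy the whole thing.

A cytometer records dead cells as events too. Death can give a spurious red signal, so they could fill my stress-only quadrant and look like a signaling decision.

From the doubly treated wells, I'll take aliquots before addition, at two hours and at three, stain with 0.01% (w/v) methylene blue, and count blue cells under the microscope. For excluding individual events, I need a viability dye in a channel clear of both reporters, checked against those counts. Gating out yellow-negative events would remove living cells whose induction is merely delayed.

I'll also run unstained, reporter-free cells through the same treatment, since any new red there is an artifact. Then I'll calculate quadrant percentages from live events only.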